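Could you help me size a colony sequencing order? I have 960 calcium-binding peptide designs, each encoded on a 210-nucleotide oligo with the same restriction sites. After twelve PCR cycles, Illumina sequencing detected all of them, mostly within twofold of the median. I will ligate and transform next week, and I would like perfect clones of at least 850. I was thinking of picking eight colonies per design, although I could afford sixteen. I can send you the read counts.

Hold the order until you have sequenced your transformants. Even a pool as balanced as yours can emerge from cloning badly skewed, and you could end up with only about half the designs. In that case, going from eight picks to sixteen would add very few. How often this happens is not well established, and your present counts show only the best outcome.

Aim for far more independent transformants than picks, and keep the recovery short, since longer growth just adds siblings. Set aside plates for picking. Scrape others carrying many times your planned pick, and sequence that plasmid DNA with as little PCR as possible. This measurement matters most.

Also sequence a few dozen single colonies. Call the pure, readable proportion u and the perfect proportion of those q. With p as each design's frequency in the scrape, add up 1 − (1 − u·p·q)^N for all 960, counting undetected designs as zero. Find the N that gives 850.

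If no affordable N does, reclone independently or reorder the scarce designs in a smaller pool. Pick in batches, track new perfect designs against the forecast, and stop once finding another costs more than remaking it.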